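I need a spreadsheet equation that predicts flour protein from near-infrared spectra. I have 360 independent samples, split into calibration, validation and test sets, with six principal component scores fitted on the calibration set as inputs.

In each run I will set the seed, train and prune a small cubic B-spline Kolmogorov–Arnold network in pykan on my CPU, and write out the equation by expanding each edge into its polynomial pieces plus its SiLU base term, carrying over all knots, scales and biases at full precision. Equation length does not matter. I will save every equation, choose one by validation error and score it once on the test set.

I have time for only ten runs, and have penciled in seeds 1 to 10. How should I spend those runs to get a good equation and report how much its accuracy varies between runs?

Ten runs only tell me about variation if they actually start differently. I wrote "set the seed", but where I set it matters. The pykan constructor has its own seed argument with a fixed default, and it reseeds torch, NumPy and Python's generator when it builds the model. If I set a global seed and then call KAN without that argument, my choice gets overwritten. With fixed splits, fixed scores and a CPU, I would expect ten copies of one equation and a spread of zero that looked like wonderful stability. The numbers 1 to 10 are fine, provided they reach the constructor.

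Would some runs be better spent on longer training or finer grids? Protein should be fairly close to linear in these scores, and I have only a share of 360 samples for fitting. I expect validation error to flatten early and then possibly rise as the splines follow noise. There is probably little to gain, and changing settings between runs would mix their effects into the variation I want to report.

The export worries me less. Expanding the splines and keeping the SiLU terms, scales and biases reproduces the network without any symbolic approximation, so it should cost no accuracy. The components were fitted on calibration data alone, which rules out leakage there. Picking the best of ten will flatter its validation error, but the untouched test set takes care of that.

So I will keep the grid, training length and pruning rule fixed, and pass each of the ten seeds directly as KAN(..., seed=s). I am fairly sure of the reseeding behavior, but versions differ, so before training I will build two models and confirm that their initial spline coefficients differ, which costs no runs. Then I will report all ten validation errors with their mean, standard deviation and range, described as variation from initialization on this split, and give the single test error for the equation that wins on validation.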